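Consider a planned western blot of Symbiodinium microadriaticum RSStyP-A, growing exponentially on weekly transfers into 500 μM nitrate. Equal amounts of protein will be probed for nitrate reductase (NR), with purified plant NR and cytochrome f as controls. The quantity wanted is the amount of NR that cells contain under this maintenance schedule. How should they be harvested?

Within a blot's linear range, the signal above background is S = k × P × f. Here P is the protein loaded, f is the fraction of cell protein that is NR, and k covers recovery and detection. A band appears only when S exceeds the detection threshold.

Routine RSStyP-A often falls near or below that threshold. This is a problem when the lane must serve as a positive control, because a blank cannot separate small f from failed k. The established solution raises f through four days without nitrogen, followed by 500 μM nitrate in the light without ammonium and harvests at three and six hours.

Here, however, routine f is itself the quantity sought. A low value answers the question, and induction would replace it with a different value.

It follows that the cells should be harvested untreated. Confirm that both controls appear, and repair the assay if either fails. Then quantify any band near 110 kDa relative to cytochrome f, and report an empty lane as NR below detection.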